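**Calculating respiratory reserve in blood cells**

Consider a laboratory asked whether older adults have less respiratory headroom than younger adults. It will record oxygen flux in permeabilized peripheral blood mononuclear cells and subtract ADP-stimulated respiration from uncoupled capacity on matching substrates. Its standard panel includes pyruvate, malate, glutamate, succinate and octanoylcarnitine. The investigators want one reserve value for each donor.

Measure capacity without adding octanoylcarnitine after the uncoupler. In these cells, a late 0.5 mM dose may depress flux, so the customary reading taken once everything is in the chamber can be too low. Any shortfall passes directly into the reserve and makes the donor appear to have less headroom. If fatty acid oxidation is also wanted, assign octanoylcarnitine to a parallel chamber stimulated with ADP. Calculate reserve as uncoupled flux minus ADP-stimulated flux, with both measured on pyruvate, malate, glutamate and succinate.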